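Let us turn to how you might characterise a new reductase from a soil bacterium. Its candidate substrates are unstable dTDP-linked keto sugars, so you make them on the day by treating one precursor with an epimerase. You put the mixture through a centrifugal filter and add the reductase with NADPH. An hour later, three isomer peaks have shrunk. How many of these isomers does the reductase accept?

It may accept just one. Filtration can leave enough epimerase to keep the isomers connected, like three tanks joined by pipes, where opening one tap empties them all. So identify what is made. Three substrates should normally give three reduced sugars, and a single product points to interconversion. Then test the pipes by adding fresh precursor to the filtrate, without reductase, and watching for epimerisation over the full hour. If it occurs, remove the activity another way and retest. Assign specificity from the products of reactions you have shown to lack epimerase activity.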